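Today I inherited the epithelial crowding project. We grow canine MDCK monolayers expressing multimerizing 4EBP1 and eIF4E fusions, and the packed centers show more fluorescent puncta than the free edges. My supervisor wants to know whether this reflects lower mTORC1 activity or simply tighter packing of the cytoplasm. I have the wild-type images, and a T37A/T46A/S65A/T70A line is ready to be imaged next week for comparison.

Suppose the mutant also shows more puncta in the center. I'd be tempted to blame packing, but removing those four sites can leave this reporter responsive to mTORC1, probably through unmapped phosphorylation elsewhere. Both explanations could produce the same picture.

I therefore need a 4EBP1 with alanine at every serine and threonine. Swapping the RAIP motif for alanines is my fallback, as it is less well tested. Because an always-on construct may be saturated, I also need binding-defective Y54A/L59A to see whether crowding aggregates the tags. A version mutated at all serines and threonines except the major four should act like wild type if the substitutions themselves are harmless.

Labs don't all agree on the residual response, and the evidence is from human cells. I'll first compare every line in vehicle and Torin1, beginning with 50 nM for 12 hours and matching fluorescence. My always-on candidate must be equally punctate, and highly so, either way.

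Finally, I'll blot endogenous phospho-S6K and phospho-4EBP1 from sparse and dense cultures before attributing anything to mTORC1.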